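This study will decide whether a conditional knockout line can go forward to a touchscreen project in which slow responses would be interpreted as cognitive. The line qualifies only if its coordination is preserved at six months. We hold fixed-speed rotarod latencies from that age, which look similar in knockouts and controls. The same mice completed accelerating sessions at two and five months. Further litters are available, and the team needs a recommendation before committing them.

The usual approach would clear the line because its latencies match those of controls, but these mice have practised. Even a few accelerating sessions may let impaired animals catch up across all fixed speeds. Equal schedules do not prevent this, since genotypes can benefit unequally. Clearing the line now could lead us to interpret a movement problem as slow cognition.

1. We will list every animal's motor tests, trial counts and ages, counting both accelerating rounds as training.

2. We will reserve untested littermates and make the fixed-speed protocol their first motor test, at six months. This comparison will carry the most weight.

3. If that cohort cannot be raised, experienced mice will receive an unfamiliar task with rapid reversals of direction. They will repeat the familiar protocol that week, so that decline with age is not mistaken for an uncovered deficit.

4. We will inspect all results by trial and sex before pooling, because an impairment may be brief or limited to one sex. Genotype differences will carry confidence intervals.

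5. If numbers permit, we will randomise littermates to training or none and test them at one age. The genotype-by-experience interaction, calculated as the control-minus-knockout gap in naive mice minus that gap in trained mice, tests masking directly.

6. We will recommend the line if performance is also normal in naive mice or on the new task. A deficit confined to those tests will suggest compensation, and slow touchscreen responses could not then be assumed to be cognitive.

Until then, our report will read: "No genotype difference was detected in rotarod-experienced mice; a deficit offset by training remains possible."

The evidence for masking is narrow, and its duration is uncertain. Separate cohorts can differ in other ways, and reversals add difficulty as well as novelty. The existing data therefore leave the decision open without establishing an impairment.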